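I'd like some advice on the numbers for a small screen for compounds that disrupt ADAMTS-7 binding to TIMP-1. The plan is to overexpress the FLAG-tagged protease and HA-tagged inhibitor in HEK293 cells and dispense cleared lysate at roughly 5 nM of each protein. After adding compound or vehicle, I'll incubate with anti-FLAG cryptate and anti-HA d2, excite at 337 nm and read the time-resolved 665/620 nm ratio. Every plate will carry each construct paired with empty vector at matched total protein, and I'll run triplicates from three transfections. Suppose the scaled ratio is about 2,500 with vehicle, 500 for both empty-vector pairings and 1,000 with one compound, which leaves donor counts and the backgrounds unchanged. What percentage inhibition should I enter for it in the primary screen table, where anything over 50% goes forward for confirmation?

The signal begins with tagged proteins in cleared lysate. Protein secreted or lost in the pellet never reaches the well, but that loss is shared by compound and vehicle. The remainder binds labelled antibodies, and complexes bring cryptate close enough to d2 for energy transfer.

Transfer could also arise without specific binding. At 5 nM, however, molecules are roughly 700 nm apart, whereas transfer requires about 10 nm or less, so chance proximity is negligible. Antibody association, cross-reactivity and donor bleed-through are covered by the empty-vector pairings, which both give 500. Those pairings cannot exclude association between the two tags, but FLAG and HA have no appreciable mutual affinity and are very unlikely to supply the extra 2,000 units.

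The light must then reach the detector. A compound that absorbed excitation or emission light, or fluoresced itself, could distort the ratio. Removing 1,500 units this way should noticeably change donor counts or backgrounds, and neither moves. Selective quenching of d2 or disruption of antibody binding to a tag remains possible, but nothing here points to either, and a dual-tagged control protein at confirmation would test both.

The final ratio still contains 500 units unrelated to binding, which must be subtracted from both readings. Specific signal is therefore 2,000 with vehicle and 500 with compound, giving 100 × (1 − 500/2,000). The entry should be 75% inhibition, and the compound goes forward for confirmation.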